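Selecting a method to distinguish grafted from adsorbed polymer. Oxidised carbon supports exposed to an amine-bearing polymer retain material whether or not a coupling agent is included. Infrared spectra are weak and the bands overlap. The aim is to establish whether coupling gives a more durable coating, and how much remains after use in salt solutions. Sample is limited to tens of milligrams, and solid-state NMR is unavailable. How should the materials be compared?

Run a matched washing challenge on the coupled material and a control made without coupling agent, and measure the nitrogen retained by combustion analysis. At about 2 mg per determination, this tests durability directly with little sample. Include bare support and support treated with coupling agent alone, since carbodiimide residues also contribute nitrogen.

Wash everything identically in water and take a baseline. Then shake 5 to 10 mg portions at about 1 mg/mL in the working salt solution for a realistic service time. Challenge separate portions with 1 M NaCl, followed by brief washes at about pH 2 and pH 11 to weaken electrostatic binding. Rinse out the salt, dry and analyse in duplicate, comparing both absolute nitrogen and the fraction retained.

Keep the washes, because a TNBS or fluorescamine assay gives a release curve without consuming solid. Remove carbon fines first and prepare polymer standards in the same solution, avoiding amine buffers.

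TGA under nitrogen is a reasonable substitute once checked against combustion analysis, although support oxygen groups and trapped salt complicate it. If your supports are nanotubes, avoid quantifying in air or oxygen, where coated tubes may burn early and be counted as polymer. XPS is useful for very thin coatings, but amide and amine signals overlap.

Better retention after coupling supports grafting without proving it, since adsorbed polymer can be very persistent. If both materials survive equally well, coupling is unnecessary for those conditions.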